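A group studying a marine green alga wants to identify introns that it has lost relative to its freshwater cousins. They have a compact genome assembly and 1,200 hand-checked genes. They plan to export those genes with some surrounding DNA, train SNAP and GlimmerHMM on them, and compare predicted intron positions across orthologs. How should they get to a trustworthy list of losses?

Predicted exons arise by outscoring noncoding alternatives, and the intergenic model is learned from the DNA flanking the training genes. Flank length could therefore change which exons appear, creating false intron losses. That mechanism is unproven, but length can matter as much as gene count: long flanks may cost SNAP ten points of exon accuracy while sparing GlimmerHMM. So export identical genes with 250, 500 and 1,000 bases per side, and train both programs on each export. Before comparing introns, give each program whichever length yields its best exact-exon sensitivity and specificity within withheld curated genes.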